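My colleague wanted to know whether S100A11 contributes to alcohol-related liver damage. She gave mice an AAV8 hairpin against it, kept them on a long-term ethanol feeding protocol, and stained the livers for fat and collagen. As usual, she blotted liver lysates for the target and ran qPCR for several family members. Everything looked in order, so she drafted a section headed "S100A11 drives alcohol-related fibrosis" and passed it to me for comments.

The heading goes beyond her controls. She examined the relatives only as transcripts, yet lasting S100A11 knockdown can leave S100A10 mRNA intact while some of its protein disappears. A quick transfection would not close the gap, since short cultures can miss this too.

She should return to her treated and control lysates, probe with an S100A10-specific antibody, normalize to loading and compare with the control mean. Reading that ratio beside each liver's mRNA will show whether any loss is likely post-transcriptional. The effect is thinly documented and may not extend to ethanol feeding.

If S100A10 is reduced, it could explain some of her result, because losing it alone can lessen fibrosis. It also favors tumors in fatty liver, which might conceal protection in a cancer follow-up. Findings on steatosis conflict between labs, so she would need an ethanol-fed, S100A10-only knockdown group to learn the direction. Restoring S100A10 and trying another hairpin would then test attribution.

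For now, I suggested the heading "S100A11 shRNA treatment reduces fibrosis in ethanol-fed mice."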